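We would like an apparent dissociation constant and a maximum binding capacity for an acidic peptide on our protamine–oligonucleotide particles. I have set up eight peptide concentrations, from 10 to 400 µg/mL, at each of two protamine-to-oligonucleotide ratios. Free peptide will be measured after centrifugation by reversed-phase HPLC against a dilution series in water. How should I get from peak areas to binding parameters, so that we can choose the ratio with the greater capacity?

Before fitting anything, add the same amount of protamine to your standards and separated supernatants. An acidic peptide can be partly held in the instrument until the next injection, mostly at high concentration and low protamine, and more acetonitrile may not release it. Losses from water standards inflate free peptide and shrink bound peptide, distorting both axes. By arithmetic alone, a 10% loss confined to standards makes 25% binding look like about 17%. Your two ratios may also leave different amounts of dissolved protamine, creating a false difference in capacity.

1. Centrifuge twice for two hours at about 21,000 g and 4 °C, changing tubes in between. Separation comes first because added protamine could shift binding.
2. Make four or more standard levels in water, with two independent preparations of each.
3. Pipette 10 µL of 1.5 mg/mL protamine into 190 µL of every standard and supernatant. If any turns cloudy, try acidifying standards and supernatants beforehand, and revalidate.
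4. Use C18 with 0.075% TFA, roughly 3.5–66.5% acetonitrile over 15 minutes, and detection at 215 nm. Protamine must resolve from the peptide. Run standards before and after the samples.
5. Inject the highest standard spiked and unspiked, with a protamine-only blank after each. Require negligible peptide in the blank that follows the spiked one.
6. Verify that area is steady from the added 75 µg/mL up to the greatest total protamine expected. Increase the spike if area climbs or carry-over remains. Check recovery of peptide added to supernatant from each ratio.
7. Obtain free concentration, F, from a curve built on pre-spike concentrations. Calculate bound peptide as B = applied − F, and fit B = Bmax × F / (Kd + F) for each ratio, provided the data approach a plateau. Compare Bmax per mass of particles.

Do not skip steps 5 and 6. The spike level comes from a single peptide on one instrument, and the mechanism is unproven.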